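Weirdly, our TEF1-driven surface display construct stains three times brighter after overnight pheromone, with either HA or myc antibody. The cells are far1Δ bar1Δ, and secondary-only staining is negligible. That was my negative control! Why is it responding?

My best bet is that TEF1 isn't being specifically induced. Pheromone can raise reporter protein per cell a few fold regardless of promoter. The mechanism is unclear, but it accompanies shmooing. Deleting FAR1 prevents arrest but leaves this boost intact, and bar1Δ keeps the pheromone around overnight.

Check for shmoos and clumps under the microscope, and gate singlets, retaining shmoos. Subtract treatment-matched background and divide by side scatter, a rough proxy for size and shape. A treated/untreated ratio near one then fits the general boost. Keep the raw values too, since the extra protein is real.

If this is an Aga2 fusion, its anchor may also be responding: native AGA1 is strongly pheromone inducible, and more Aga1 captures more fusion. Wall remodeling could also make both tags more accessible. Finally, check that the cultures finished at similar densities, because TEF1 output falls as glucose runs out.

If a rise remains, repeat with a three-hour treatment in log phase, including a vehicle control, and blot reduced samples of cells and medium for HA. A shift from medium to cells points to anchoring, more total fusion suggests expression or stability, and unchanged blots with brighter staining suggest size or accessibility. If it is anchoring, replace the AGA1 promoter with a strong constitutive one, including in your experimental strains.

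TEF1 driving cytoplasmic GFP bypasses anchoring, but expect it to brighten too. Keep your current control, ideally alongside a PGK1 version, and divide your experimental fold changes by its fold change at the same dose and time. Confirm any remaining induction by measuring mRNA.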